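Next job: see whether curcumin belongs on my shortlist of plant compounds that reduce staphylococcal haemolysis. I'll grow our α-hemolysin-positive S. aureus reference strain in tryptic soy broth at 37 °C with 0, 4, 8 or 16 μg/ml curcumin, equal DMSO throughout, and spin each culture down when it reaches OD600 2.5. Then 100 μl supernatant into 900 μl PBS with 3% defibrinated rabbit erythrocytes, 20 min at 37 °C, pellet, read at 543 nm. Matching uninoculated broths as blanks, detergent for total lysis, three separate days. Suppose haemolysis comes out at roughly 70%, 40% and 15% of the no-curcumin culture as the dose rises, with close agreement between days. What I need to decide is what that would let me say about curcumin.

The first thing I'd ask is whether you are just making the bacteria sick. Curcumin's inhibitory concentrations for S. aureus are usually roughly 100 µg/ml or more, well above your top dose, and you harvest every culture at the same density. Explaining an 85% fall through poor growth would take a large difference in biomass or growth phase, which is unlikely here. Noting the time each culture takes to reach OD600 2.5 will reveal any appreciable slowing.

Colour is also unlikely to mislead you. Curcumin absorbs mainly near 425 nm, it is diluted tenfold, and your matching blanks cover the small contribution at 543 nm.

Carry-over matters more for the wording of your claim. Up to 1.6 µg/ml curcumin reaches the erythrocytes, and it has already spent hours alongside the secreted proteins. It could therefore reduce toxin activity or protect the cells, as well as reduce toxin production. Any of these would still count for your shortlist.

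With that result, I'd include curcumin. You could say that growth with 4–16 µg/ml lowers the haemolytic activity of this strain's supernatant in a dose-dependent way, by about 30%, 60% and 85% at matched culture density. Rabbit erythrocytes make α-hemolysin the likely main contributor, but those percentages describe lysis and are not toxin amounts. If you later want the mechanism, add curcumin to untreated supernatant and compare α-hemolysin levels by immunoblot.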